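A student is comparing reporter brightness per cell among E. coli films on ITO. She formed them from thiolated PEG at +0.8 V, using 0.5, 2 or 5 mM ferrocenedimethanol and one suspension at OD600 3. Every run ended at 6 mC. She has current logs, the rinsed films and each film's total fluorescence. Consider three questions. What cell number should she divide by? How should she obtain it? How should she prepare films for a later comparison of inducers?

Most people would first assume that equal charge trapped equal numbers of cells.

**1. Can she use one denominator?** No. Expect substantial gel at 5 mM, marginal trapping at 2 mM and almost no gel at 0.5 mM. Bacteria probably return oxidized mediator to its reduced form, sustaining current without crosslinking. When oxidant supply barely exceeds that loss, additional time adds little. A shared denominator would make sparsely populated films look like weakly expressing ones.

**2. How does she get the right denominators?** She should count retained cells in confocal stacks, using a stain independent of the reporter, then divide background-corrected fluorescence by the count for the same area. Nearly bare electrodes are failed depositions and cannot support this comparison.

**3. How should she make the next films?** She should start at 5 mM and +0.8 V for 60 s, keeping the settling delay constant. Labeling about 0.1% of the PEG lets her confirm roughly 60 µm of gel. The threshold near 2 mM is known for only one formulation, so any lower concentration needs checking with her cells present.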